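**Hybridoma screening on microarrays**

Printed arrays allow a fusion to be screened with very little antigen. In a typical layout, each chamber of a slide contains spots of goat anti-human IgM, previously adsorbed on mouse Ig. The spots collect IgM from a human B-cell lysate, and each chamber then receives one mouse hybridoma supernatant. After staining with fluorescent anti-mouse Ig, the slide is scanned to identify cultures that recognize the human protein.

Spot intensity measures retained mouse antibody, however it was retained. Anti-μ antibodies that recognize both species can escape an adsorbent made chiefly of IgG, allowing the spot itself to collect mouse IgM. Potentially every IgM-producing culture then registers as a hit.

The remedy is a companion slide stained with labeled protein G, which binds neither human nor mouse IgM. Print this slide with F(ab')2 capture fragments, since intact goat IgG would make every spot fluoresce. On a valid slide, unrelated mouse IgM stays dark and an established IgG binder remains visible. Continue using the broad stain too, as protein G may overlook weak IgG responses.

Cultures that score with both stains, and only after lysate loading, proceed to isotyping and confirmation on purified antigen and on cells expressing or lacking IgM. IgM-class candidates require spots of directly printed antigen.

Support for this practice comes mainly from immunochemical reasoning and scant ELISA experience. Check each capture lot by applying unrelated mouse IgM to unloaded spots and staining with anti-mouse Ig.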